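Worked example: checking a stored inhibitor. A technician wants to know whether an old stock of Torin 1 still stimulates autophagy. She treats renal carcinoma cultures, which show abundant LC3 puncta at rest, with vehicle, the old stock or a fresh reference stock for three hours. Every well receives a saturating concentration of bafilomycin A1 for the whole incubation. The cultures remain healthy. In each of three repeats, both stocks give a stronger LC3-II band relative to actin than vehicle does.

The stronger band can be read in the ordinary way, as evidence that the old stock stimulates autophagosome formation. Divide LC3-II by actin in each lane, using exposures within the linear range, and then divide each drug value by the vehicle value from the same repeat. The old stock is satisfactory if its ratios exceed one and agree with those of the reference. Blotting is preferable to counting positive cells here, because nearly every cell may become punctate.

Cells with busy basal autophagy sometimes require more caution. When their lysosomes are working, an mTOR inhibitor may hasten LC3-II destruction more than its production, so that a sound stock weakens the band. That outcome depends on lysosomal degradation. In this example bafilomycin blocked degradation in every well from the start, so differences in clearance cannot drive the comparison, and the amount accumulated reflects formation.

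The technician can therefore report the stock as active in this assay. To claim that it retains full potency, she would need a dilution series with a phosphorylation readout such as phospho-S6.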